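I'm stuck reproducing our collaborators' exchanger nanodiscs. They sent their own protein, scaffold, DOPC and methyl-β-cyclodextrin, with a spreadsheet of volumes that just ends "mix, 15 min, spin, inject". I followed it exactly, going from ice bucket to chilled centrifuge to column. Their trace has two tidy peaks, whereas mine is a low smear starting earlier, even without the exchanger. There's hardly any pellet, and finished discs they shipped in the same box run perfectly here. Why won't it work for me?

My best bet is that they assemble warm and never thought to write it down. DOPC is still fluid on ice, but cyclodextrin removes detergent quickly, and in the cold the lipid and scaffold probably get trapped in large, irregular particles before they can form discs. Those would stay soluble and elute early, just as you see. Their finished discs largely clear your column and shipping, and your failed empties clear the exchanger.

I would work through the causes in this order, using empties:

1. Test the temperature by splitting one mix. Keep half on ice and prewarm the other half at 30 °C for 5 minutes. Mix in the cyclodextrin, hold each at its temperature for the stated 15 minutes, then spin and inject both. If the warm half is sharp, you have your answer. Assemble that way and keep the spin and column cold, rather than counting on a longer, cooler incubation.
2. If both smear, check that the DOPC is fully solubilised. Detergent and lipid stocks can separate during shipping or cold storage, so warm and mix the whole tube until clear before pipetting. If it stays cloudy, prepare it afresh with more detergent and increase the cyclodextrin to match.
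3. Next, check the cyclodextrin dose, especially if you made up any solutions yourself. Too little leaves detergent behind, while a large excess can extract lipid. Try 0.5, 1 and 1.5 times their amount.
4. Finally, measure the scaffold by A280, because a weak stock leaves excess lipid and gives oversized particles. A trial with 25% less DOPC should help if so.

Meanwhile, ask them for their actual temperature, order of addition and stock concentrations, and what each peak contains. A phone video of someone doing the prep often reveals what a spreadsheet omits.

Once the empties look right, add the exchanger just before the prewarming to limit its time warm, and check on an aliquot that it stays active. If it needs to stay cold, use Bio-Beads overnight at 4 °C, which removes detergent more gradually.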